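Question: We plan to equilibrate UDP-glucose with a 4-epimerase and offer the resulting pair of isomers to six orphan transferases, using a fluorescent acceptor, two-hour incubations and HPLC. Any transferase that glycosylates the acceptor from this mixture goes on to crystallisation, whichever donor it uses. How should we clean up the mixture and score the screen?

Best answer: Any cleanup may only reduce an activity, and a small remainder can accomplish plenty. Mouse cells whose damage regulator p53 is restrained by a viral protein can still switch on its target genes after severe damage, probably because enough remains usable.

Likewise, epimerase can survive ultrafiltration and refill a consumed isomer from its partner, making a selective transferase seem to take both. That misleads you only if you are asking which isomer is used. You are asking whether either is. Leftover epimerase merely exchanges two donors that are already present, and cannot glycosylate your acceptor.

So use an ordinary spin filter, add each transferase to the filtrate, and run the usual control without transferase. Score the glycosylated acceptor peak, record each positive as accepting at least one component, and send it on to crystallisation.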